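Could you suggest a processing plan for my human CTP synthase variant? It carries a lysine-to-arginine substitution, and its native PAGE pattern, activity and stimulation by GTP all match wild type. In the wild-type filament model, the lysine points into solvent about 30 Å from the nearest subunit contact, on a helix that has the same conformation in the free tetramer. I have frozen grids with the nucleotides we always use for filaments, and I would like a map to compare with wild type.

Use your established filament workflow. Normal gels and kinetics can be misleading when a substitution alters a filament interface, including a residue that supports a backbone contact or reorients during assembly. Free building blocks may then catalyze normally while filaments are missing from the ice, and you would begin with single-particle picking. Your lysine is far from every contact and stays put on assembly, so its position gives no reason to expect that outcome.

1. Screen the grids as you normally would, looking for thin ice and well-separated filaments.
2. Trace the filaments, and extract segments with the box size and spacing that work for wild type.
3. Run reference-free 2D classification, and keep the classes with clear stacked tetramers.
4. Refine from a low-pass-filtered reference, starting with the wild-type rise and twist and allowing both to vary.
5. Compare the two maps at matched resolution, including the region around the arginine.

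The routine screening in the first step will confirm assembly. There is no need to build the project around a search for free tetramers.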